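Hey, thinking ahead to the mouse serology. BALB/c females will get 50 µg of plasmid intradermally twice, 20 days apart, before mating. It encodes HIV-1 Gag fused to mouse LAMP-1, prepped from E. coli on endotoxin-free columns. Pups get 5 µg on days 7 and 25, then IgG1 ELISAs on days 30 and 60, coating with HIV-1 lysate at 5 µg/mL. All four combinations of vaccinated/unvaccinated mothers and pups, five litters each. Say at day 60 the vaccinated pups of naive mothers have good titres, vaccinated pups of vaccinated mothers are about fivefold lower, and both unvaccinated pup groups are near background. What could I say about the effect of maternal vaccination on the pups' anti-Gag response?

Let's follow a pup of a vaccinated mother. It receives anti-Gag IgG before birth and through milk, so its day 7 dose arrives amid plenty of maternal antibody, which can mask or clear the small amount of Gag released. Much remains at day 25. With a half-life of roughly a week, that antibody still muddies day 30, but falls some fiftyfold between weaning and day 60. The unvaccinated pups of vaccinated mothers confirm that it has faded, so we are then measuring the pup's own antibody.

Could that antibody recognize something other than Gag? The pup also encounters LAMP-1 and plasmid DNA, and viral lysate can contain host-cell material. But mouse LAMP-1 is a self protein, clean plasmid is poor at inducing anti-DNA IgG, and any such antibodies would have to bind minor lysate components well enough to supply most of a good titre. That is unlikely beside foreign Gag, the main protein of the virion.

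We should also ask whether the pup switched towards IgG2a instead of making less antibody overall. Maternal interference is the likelier explanation, but we have measured only one subclass and should name it.

So we can say that maternal vaccination reduced the pups' own vaccine-induced anti-Gag IgG1 titre about fivefold at day 60 on this schedule, consistent with interference by maternal antibody. That does not establish the mechanism, lasting tolerance, or any reduction in other subclasses or T-cell responses.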